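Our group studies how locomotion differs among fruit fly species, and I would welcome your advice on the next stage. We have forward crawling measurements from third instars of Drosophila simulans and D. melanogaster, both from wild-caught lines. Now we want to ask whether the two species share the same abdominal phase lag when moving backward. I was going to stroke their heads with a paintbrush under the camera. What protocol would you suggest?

Replace the brush with a thoracic tie that stays on. A stroke is over in a moment, whereas phase estimation needs several uninterrupted cycles. In melanogaster, constriction brings on backward bouts some 3–10 waves long. I cannot promise the same for simulans, so first check that a few tied larvae give you at least three straight waves in succession.

Pull one filament out of some dental floss and make an open overhand loop. Pass it over the head of a rinsed, blotted larva, close it on the thorax until the body is indented but uninjured, and clip the ends. Tighten a little if it slips or no reversals appear. If contractions cease, start again with another animal and less tension.

Treat both species alike, allowing 30 seconds on 0.8% agarose before taking 1–2 minutes of ventral video at 30 frames per second. From straight bouts, extract A1–A7 lengths and find each segment's phase relative to A7 at its dominant frequency, requiring significant coherence. Compare phase change per segment between species. Your conclusions will concern induced abdominal coordination and cannot tell you how often either species naturally reverses.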